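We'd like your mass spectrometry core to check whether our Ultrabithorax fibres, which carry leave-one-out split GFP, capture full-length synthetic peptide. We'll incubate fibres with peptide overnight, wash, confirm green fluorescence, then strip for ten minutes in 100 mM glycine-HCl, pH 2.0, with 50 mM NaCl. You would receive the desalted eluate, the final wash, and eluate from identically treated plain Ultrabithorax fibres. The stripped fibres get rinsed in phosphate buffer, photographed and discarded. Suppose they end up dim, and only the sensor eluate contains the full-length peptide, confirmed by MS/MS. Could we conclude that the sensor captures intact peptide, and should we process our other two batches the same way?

Peptide added overnight can stay in solution, stick to the tube, lodge in the Ultrabithorax material, or occupy the gap in the split GFP. Which of these could put it in the eluate? Leftover solution should show in the final wash. Peptide held by the tube or the fibre scaffold, then freed by acid, should also emerge from the plain fibres. In the outcome you describe, both are negative, so retention depends on the GFP portion. Green fluorescence before stripping fits binding in the intended site.

Could the peptide be clipped during the long incubation, leaving a fragment to complete the GFP? Some might be, and fluorescence alone would not tell you. But fragments will not reassemble in glycine buffer or during desalting, so the full-length species confirmed by MS/MS must have been retained intact. That establishes intact capture without showing that every occupied site held an intact molecule.

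Next comes the acid. Ten minutes at pH 2 should disrupt the GFP and release its partner, and is too mild to cause much backbone hydrolysis. Anything shed from the fibres would be distinguishable by mass and sequence. Incomplete release or losses on the desalting material would reduce recovery, which matters for measuring capacity but cannot create a sensor-specific positive.

What about the dim fibres? They could have lost peptide, or the GFP could have stayed unfolded after the phosphate rinse. The photograph cannot separate those explanations, so it is not evidence that the sensor has been reset. Your claim does not rest on it, however, because you identify the released peptide directly. Lasting acid damage would matter if the fibres were to be reloaded, and these are being discarded. A refolding or rebinding test would answer a question you are not asking.

On those results, you could conclude that the sensor fibres capture full-length peptide. Process the other two batches the same way.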